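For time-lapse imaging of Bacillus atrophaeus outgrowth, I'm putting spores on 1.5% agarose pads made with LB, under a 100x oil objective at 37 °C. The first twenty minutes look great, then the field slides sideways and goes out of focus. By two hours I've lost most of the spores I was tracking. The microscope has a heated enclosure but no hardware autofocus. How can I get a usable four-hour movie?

Your pad is most likely drying and shrinking, so sealing it is the first fix. Cast it in a Gene Frame, or two stacked, against a second slide so that it sets flat. Cut it down to strips a few millimeters wide, leaving air channels alongside, because B. atrophaeus needs oxygen for outgrowth. Add about 1 µL of spores, let the liquid just disappear, and seal with a number 1.5 coverslip. A silicone spacer sealed with VALAP also works. Avoid nail polish, whose solvents can inhibit growth.

Thermal drift is the next suspect. Heat the enclosure for at least three hours, or overnight, with the objective, stage insert and oil inside. Clamp the slide, keep the doors shut and aim the heater airflow away from the stage. Prewarm the pad in a humid box before adding spores, since germination starts on contact with LB and you can't afford a long wait afterward.

To tell the two apart, dry some beads onto the coverslip before assembly. If the spores move relative to the beads, the pad is moving. If everything moves together, it is the microscope or slide mounting. Spores that wander individually mean the surface is too wet, so dry it a little longer or use 2% agarose.

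Image near the middle of a strip, within about a millimeter of an air channel, every two to three minutes. With motorized focus, use software autofocus on phase contrast and take five to seven planes 0.5 µm apart, because autofocus can jump as spores turn dark. Otherwise, refocus by hand every ten minutes or so. Start sparse, with 20 to 30 spores per field, and remove leftover sideways drift with Fiji's Correct 3D Drift.

If it still moves, put the spores under a thicker pad in a lidded glass-bottom dish with wet tissue around the edge. A 40x or 60x air objective is also much more forgiving if you only need outgrowth timing.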